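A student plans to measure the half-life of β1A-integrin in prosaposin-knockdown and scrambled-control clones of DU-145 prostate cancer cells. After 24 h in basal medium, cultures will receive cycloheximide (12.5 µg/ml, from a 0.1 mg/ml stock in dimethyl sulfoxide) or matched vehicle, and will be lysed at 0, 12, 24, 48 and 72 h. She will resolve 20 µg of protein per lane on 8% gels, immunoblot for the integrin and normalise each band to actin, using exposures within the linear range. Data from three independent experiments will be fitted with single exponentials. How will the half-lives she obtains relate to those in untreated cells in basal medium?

A cycloheximide chase reports normal turnover only if the cells remain healthy enough to degrade protein as usual. Three days without protein synthesis already raises the possibility that cell death will shape the curve, but the dilution reveals a much faster cause of injury. Reaching 12.5 µg/ml from a 100 µg/ml stock is a one-in-eight dilution, so the medium will contain 12.5% dimethyl sulfoxide, roughly 1.8 M. Cultures are normally kept at about 0.1 to 0.5%.

At 37 °C, that much solvent will damage membranes and disrupt trafficking. Cells should round up and begin detaching within hours, and most are likely to be dead or dying within the first day or so. Nearly every point after time zero will therefore come from severely injured cultures.

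The controls cannot rescue this. Matched vehicle will kill cells too, and the knockdown and scrambled clones need not die at the same rate. Loading 20 µg and normalising to actin merely compares two proteins in whatever material remains. Because dying cells leak and cleave actin while they may retain or degrade membrane proteins, the ratio could fall, stay flat or rise. Three experiments would only repeat the artefact.

She should make a stock of 12.5 mg/ml and dilute it 1,000-fold, giving the same dose in 0.1% solvent. She should then check viability in both clones, add earlier samples, and fit only the period in which cells remain healthy, since cycloheximide itself may compromise the 48 and 72 h points. If the integrin decays too slowly for that window, a metabolic pulse-chase would avoid blocking translation.

As planned, any half-lives she obtains will reflect solvent toxicity and will have no dependable relationship to those in untreated cells, even as a ranking of the two clones.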